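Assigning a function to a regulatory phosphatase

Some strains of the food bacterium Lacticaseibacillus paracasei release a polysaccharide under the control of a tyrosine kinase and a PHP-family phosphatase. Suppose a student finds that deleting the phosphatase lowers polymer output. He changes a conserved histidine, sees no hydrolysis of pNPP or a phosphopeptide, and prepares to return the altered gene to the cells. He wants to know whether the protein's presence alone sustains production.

Complementation answers this question only if the mutant cannot act on its natural substrate. Two negative assays seem persuasive, but both lack the protein contacts that might compensate for an impaired metal site. A histidine mutant can fail both and still resemble wild type after long incubation with the kinase. Whether this is common remains unknown, so each mutant needs direct testing.

The student should make several mutants, including one with alanine replacing the motif III catalytic arginine. He then combines 5 µg of each with 5 µg of phosphorylated kinase domain in 50 µl, at pH 8 with 1 mM manganese chloride, alongside wild-type, EDTA, and no-enzyme controls. After two hours at 37°C, immunoblots give the ratio R of phosphotyrosine to total kinase. An inactive mutant keeps R(sample)/R(no enzyme) near one under conditions where wild type lowers it.

Only such a mutant, properly folded and normally expressed, makes rescue informative. Failure to restore production points to catalysis, whereas restoration despite a hyperphosphorylated kinase favors a noncatalytic role.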